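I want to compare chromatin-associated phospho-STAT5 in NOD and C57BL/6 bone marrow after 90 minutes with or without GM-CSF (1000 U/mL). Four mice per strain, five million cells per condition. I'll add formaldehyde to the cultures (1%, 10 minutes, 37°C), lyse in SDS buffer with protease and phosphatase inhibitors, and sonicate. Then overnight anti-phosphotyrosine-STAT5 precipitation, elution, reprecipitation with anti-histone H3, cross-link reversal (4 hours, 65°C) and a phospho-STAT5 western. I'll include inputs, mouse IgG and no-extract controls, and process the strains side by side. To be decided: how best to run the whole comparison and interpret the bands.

The measurement is the amount of phospho-STAT5 cross-linked to H3-containing chromatin at 90 minutes. Could phosphatases remove the signal before it is fixed? STAT5 is continually phosphorylated and dephosphorylated, but that turnover helps set the level I want to measure. An artefact would need substantial extra loss during handling. Formaldehyde goes straight into the warm cultures, with no harvest or wash beforehand, and SDS plus inhibitors protects the lysate. A strain difference in turnover within living cells would be a real result, so the fixation can stay as planned.

For the run, split each mouse's marrow into untreated and stimulated cultures, staggering additions so that timing is identical. Quench with glycine, wash cold and sonicate to similar fragment sizes, roughly 200–1000 bp. Save inputs, then dilute the SDS to about 0.1% before adding antibody. Dilute the first eluate too, so that the H3 antibody works. Put both strains and both treatments on every gel, and keep exposures within the linear range.

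Phospho-STAT5 should run at roughly 90–95 kDa, clear of antibody chains at about 50 and 25 kDa. That region should be empty in the IgG and no-extract lanes. Normalise each recovered band to input H3, and probe the inputs for phosphorylated and total STAT5. A stronger recovered band with a proportionally stronger phospho-STAT5 input suggests more activated protein, while a stronger band with similar input suggests greater chromatin association.

I will run the comparison as designed, treating each mouse as one replicate and comparing both baseline signal and the paired GM-CSF response between strains. With four mice each, large, consistent differences will be the convincing ones. A reproducibly stronger band above clean controls means more chromatin-associated phospho-STAT5 in that strain's marrow under that condition at 90 minutes.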